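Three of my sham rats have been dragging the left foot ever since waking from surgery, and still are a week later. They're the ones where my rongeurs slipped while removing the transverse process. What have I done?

You've most likely injured the L4 spinal nerve, which runs close to the transverse process and carries much of the leg's motor supply. Bruising may recover over weeks, but a severed nerve won't.

1. Have the vet see them today to check pinch response, toe spread, sores and self-biting. Provide soft bedding and easily reached food. Persistent paralysis or self-injury usually warrants euthanasia.

2. Exclude all three as shams even if they recover, report why, and inspect L4 and L5 at necropsy. Check your ligated rats for dragging too.

3. Practise on cadavers before replacing them. Clear the muscle until you can see the bone's edges, steady the spine, and take tiny bites with fine, sharp rongeurs, keeping the lower jaw against the bone and never twisting.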